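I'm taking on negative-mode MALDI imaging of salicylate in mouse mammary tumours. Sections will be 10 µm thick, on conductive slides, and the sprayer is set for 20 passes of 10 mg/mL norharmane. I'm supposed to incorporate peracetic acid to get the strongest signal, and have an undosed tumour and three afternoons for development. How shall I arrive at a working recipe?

The open choice is how hard to apply something beneficial. Benefits needn't level off harmlessly, since damage can grow with dose until it outweighs them. Bacterial gene delivery is like that: piling on donor cells can yield fewer edited recipients, because repeated mating kills them.

My equivalent of donor number is oxidant concentration, and my yield is salicylate ions. If I used my habitual 1, 10 and 100 mM, I could step from no effect straight into harm and decide that there was nothing to gain.

With this matrix, that is just what those steps would do. The improvement is confined to the neighbourhood of 5 mM, and twice that already underperforms plain norharmane. Signal follows the fineness and evenness of the crystals, so crystallisation probably contributes.

I'll dry equal drops of 1 mM salicylate onto undosed tumour sections and spray triplicates at 0, 2, 3.5, 5 and 7 mM. Then I'll compare mean intensities at m/z 137.02 and look at the crystals by polarised light, on tissue because they grow differently on glass. I want a gain larger than the scatter and a fine, uniform coat. If two levels tie, I'll take the lower.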